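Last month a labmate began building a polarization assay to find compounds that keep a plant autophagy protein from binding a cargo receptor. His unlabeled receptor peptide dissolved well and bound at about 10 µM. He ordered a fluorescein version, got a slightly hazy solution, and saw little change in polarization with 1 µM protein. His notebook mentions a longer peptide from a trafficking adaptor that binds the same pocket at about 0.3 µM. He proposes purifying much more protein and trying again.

The better next step is to put the dye on the adaptor peptide and use the unlabeled receptor peptide to displace it. At 1 µM protein, even a fully dissolved receptor tracer would be only about a tenth bound. More protein would raise that fraction, but would also weaken apparent inhibition. The haze suggests that labeling has reduced solubility, which he can check by measuring the supernatant after a spin. Another dye or position might help, but he cannot count on either to fix solubility or affinity.

He should first review all candidates for the pocket, looking for shared key residues, swappable motifs and mutations that disrupt both interactions. If the adaptor remains the tightest one likely to tolerate dye, he should order it labeled with its established boundaries intact. The receptor's biological importance does not make it the better tracer.

Next he should verify solubility and measure the new tracer's Kd, using a protein construct with an exposed pocket. Total protein follows from P = Kd × f/(1 − f) + f × L, with bound fraction f and total tracer L. If Kd remains 0.3 µM, half binding of 0.04 µM tracer needs 0.32 µM protein.

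He should then titrate unlabeled receptor peptide to about 200 µM, twenty times its expected inhibition constant. A sigmoidal drop toward free-tracer polarization validates the substitution and establishes his positive control. Affinity should come from a full competitive equilibrium fit, because the IC50 will be too high.

Calorimetry can check the ranking without labels, but his polarization curve should set working concentrations, which need rechecking in plates with DMSO. Finally, he should test hits in a pull-down with the receptor itself. Competing peptides need not make identical contacts, so he may miss receptor-selective compounds, and his hits may block the adaptor too.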